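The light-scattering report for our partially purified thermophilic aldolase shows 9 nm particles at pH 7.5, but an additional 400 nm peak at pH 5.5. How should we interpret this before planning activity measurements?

Something is aggregating at pH 5.5, but it may not be the aldolase. The 9 nm peak is plausible for a soluble oligomer. In a partially purified preparation, the likeliest source of the 400 nm peak is host protein or nucleic acid complexes, which can also trap enzyme. The aldolase itself could be aggregating if its isoelectric point is nearby.

Large particles dominate scattering intensity, so this could be a tiny fraction of the mass. Look at the volume distribution for a rough guide, and run a buffer blank to exclude dust.

The deciding test is to hold samples at both pH values, at your assay temperature and for the assay duration, then spin at about 16,000 g for 15 minutes. Compare the supernatants and pellets on a gel, and assay both supernatants at pH 7.5.

If the aldolase stays soluble and active, go ahead, using clarified enzyme and a substrate-free blank to catch drifting turbidity. If it pellets, purify further by ion exchange or affinity, with nuclease treatment if A260 is high, and retest. If your preparation involved heating the lysate, start again from unheated cells and purify near pH 7.5, since heat-enriched enzyme can be soluble at neutral pH yet precipitate in acid, for reasons that are uncertain. If cleaner enzyme still aggregates, try a lower concentration or 150 to 300 mM NaCl. Until then, low activity at pH 5.5 could reflect lost enzyme as much as slower catalysis.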